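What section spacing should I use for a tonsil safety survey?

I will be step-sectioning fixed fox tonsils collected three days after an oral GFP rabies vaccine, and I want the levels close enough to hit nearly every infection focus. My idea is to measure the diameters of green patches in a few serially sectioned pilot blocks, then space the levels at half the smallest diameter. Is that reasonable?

First stain the pilot sections for nucleoprotein (N) and search for foci in that channel. Some cells in this tissue carry N without detectable GFP, and day 3 appears to lean toward N, although that is a reading of micrographs without measurements behind it. Green patches could misrepresent the foci from which you calculate your spacing.

Image pilot and uninfected tissue identically, set cutoffs on the latter, and note GFP for every N-positive cell. If many lack GFP, use epithelial and phagocyte markers to learn what they are before measuring diameters.

Is this certain to give the true focus size? No. Searching by N is practical, but it has not been demonstrated to beat GFP for accuracy. Antigen in phagocytes or dead material could enlarge an outline, and even an infected cell may no longer support replication.

If N-only cells are rare, apply your spacing rule to the green patches. Otherwise, apply it to outlines that include intact N-positive epithelial cells with inclusions, record phagocytes and debris separately, and use the same staining in the full survey.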